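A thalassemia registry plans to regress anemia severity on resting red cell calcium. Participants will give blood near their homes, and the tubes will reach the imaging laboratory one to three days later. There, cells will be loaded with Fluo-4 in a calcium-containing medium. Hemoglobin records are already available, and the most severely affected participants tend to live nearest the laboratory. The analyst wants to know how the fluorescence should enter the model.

Begin with what sets the signal. In a simplified cell, calcium enters at rate J and is expelled at rate kC, where C is its internal concentration. At steady state, C = J/k. Fluorescence increases with C, although Fluo-4 gives only relative values.

This balance is reached in the assay medium. The calcium that surrounded the cell in transit therefore matters little, whereas lasting changes in J or k matter greatly. Room-temperature heparin preserves plasma calcium but lets cells run down their glucose and ATP. Leakiness raises J, and energy loss probably lowers k. Both increase C, and warm EDTA does not rescue the cells.

Write the reading after delay t as F(t) = F(0) × R(t). The regression needs F(0). Here, milder cases travel longer and would have larger R, which could flatten or reverse a real association. The task is to keep R near one.

1. Protect J and k, which matters most. Fill citrate-phosphate-dextrose-adenine (CPDA) tubes to volume, refrigerate at once and ship quickly at about 4°C, shielded from freezing. Cold reduces fuel demand, while CPDA, unlike plain citrate, increases supply.
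2. Expose bad journeys by sending identically handled healthy blood in every box.
3. Satisfy the steady-state assumption. Wash and load with glucose and calcium, track any temporary overload, and choose one equilibration time on the plateau.
4. Check that the survivors represent the sample, since lysis can remove abnormal cells. Percent hemolysis equals 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.
5. Before the main collection, estimate R(t) = F(t)/F(0) for individual patients and controls, using fresh blood and blood held chilled for 24, 48 and 72 hours with intermittent shaking.

The last step is necessary because the evidence is sparse, findings vary across laboratories, and diseased cells may decline sooner. Use fluorescence as a relative predictor only for delays where R departs from one by much less than the proportional differences of interest. If none qualifies, measure participants on site.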